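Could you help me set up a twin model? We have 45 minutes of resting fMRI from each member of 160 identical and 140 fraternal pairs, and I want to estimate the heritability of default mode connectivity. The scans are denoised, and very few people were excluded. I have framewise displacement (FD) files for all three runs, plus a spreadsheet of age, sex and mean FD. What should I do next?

Settle your motion covariates first. If identical twins share a style of moving, that resemblance could enter your heritability estimate, and mean FD cannot distinguish rare lurches from continual jiggling.

For every trace, get the mean, median, standard deviation, skewness, log maximum, gamma shape and log gamma scale. Add wfbmesti's three Hurst estimates in MATLAB. From maximal overlap wavelets, add the share of variance at 0.01–0.08 Hz and log(variance above 0.08 Hz / variance at 0.005–0.01 Hz).

Average within person, z-score across people and take principal components. Check that loadings match across halves of the families, and compare twin types on scores and features.

Now remove five components from connectivity by regression. Can partial least squares still predict what remains from the twelve features? Judge that with permutations that respect twin pairs, and add components until it cannot.

Fit your twin model with those scores, then with mean FD instead, and publish both. The direction of any bias is unknown, adjustment may discard real heritable variance, and shared breathing patterns could still contribute.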